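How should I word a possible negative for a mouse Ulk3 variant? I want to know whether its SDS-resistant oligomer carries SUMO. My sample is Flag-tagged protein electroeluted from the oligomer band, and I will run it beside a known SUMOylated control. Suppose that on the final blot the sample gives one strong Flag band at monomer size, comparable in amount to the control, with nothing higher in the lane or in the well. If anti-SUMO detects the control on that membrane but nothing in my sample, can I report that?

Yes, that would support a report of no detectable SUMO.

A blank SUMO blot is misleading when Ulk3 is still assembled, because its SDS-resistant oligomers keep antibodies from recognizing the SUMO they carry. Had your Flag signal remained at oligomer size, you would need to dissociate the isolated material by prolonged incubation in 2× SDS loading buffer and probe again.

In the outcome you describe, however, all the detectable protein already runs as monomer, leaving no oligomer to conceal the epitope. Since you took the sample from the oligomer band, those monomers represent the species you care about. The strong Flag signal shows that plenty of protein reached the membrane, and the positive control shows that SUMO detection worked on that same blot. Further incubation would have nothing left to release.

Present the Flag and SUMO panels together, including the control and the full height of the lanes, and write, "No SUMO was detected on monomers recovered from the isolated oligomer of this Ulk3 variant."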